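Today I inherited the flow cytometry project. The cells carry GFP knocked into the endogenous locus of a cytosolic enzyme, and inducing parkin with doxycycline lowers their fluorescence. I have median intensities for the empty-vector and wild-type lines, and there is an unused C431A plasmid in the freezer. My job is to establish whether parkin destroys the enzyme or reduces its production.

My first thought is to use C431A, but what would brighter cells tell me? The knock-in retains its own promoter, so fluorescence reflects transcription as well as turnover. A mutation at that cysteine can disrupt parkin's control of both, and I cannot assume alanine is a safe substitution.

I need active parkin kept away from DNA, so I will add an N-terminal nuclear export signal (NES). After checking nuclear depletion by microscopy and fractionation, I will adjust doxycycline until wild type (WT) matches the fusion's abundance. Otherwise, weak expression could pass for lost function.

Using background-corrected medians, with EV for empty vector, I will calculate R = (EV − NES)/(EV − WT). A value near zero supports repression, while one or more suggests that cytoplasmic degradation suffices. Values between could mean both, or incomplete export. Parallel qPCR must show that any mRNA repression by WT disappears with the fusion.

The precedent is slim, the tag could affect activity, and nuclear degradation would also vanish on export. I will follow up with binding, half-life and promoter assays.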